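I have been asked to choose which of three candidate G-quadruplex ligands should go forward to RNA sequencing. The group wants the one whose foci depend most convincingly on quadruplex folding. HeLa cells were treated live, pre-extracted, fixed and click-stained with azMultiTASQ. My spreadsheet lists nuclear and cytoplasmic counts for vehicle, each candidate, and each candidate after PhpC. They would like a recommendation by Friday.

My choice depends on how much each candidate adds once PhpC is present, and this sheet cannot tell me that. It lacks PhpC alone. Although PhpC is a destabilizer, in this preparation it may lift nuclear counts by about half and cytoplasmic counts severalfold. If I ranked by the drop from candidate to combination, I could discard a good compound.

I will ask for independent repeats with vehicle (V), ligand (L), PhpC (P) and both (PL) side by side. That means one hour of 20 µM PhpC, then four more with each ligand at its lowest reliably active, subtoxic dose.

Keeping the compartments apart, I will work out R = (PL/P)/(L/V) from each repeat's means and test log R across repeats. A candidate qualifies if L/V is well above one and R is under one. I also need PL − P to be less than L − V, with no crowding ceiling, or the low R might merely reflect a high starting count.

The baseline rise is not widely established, so I will show P/V too. Sequencing should wait for those slides.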